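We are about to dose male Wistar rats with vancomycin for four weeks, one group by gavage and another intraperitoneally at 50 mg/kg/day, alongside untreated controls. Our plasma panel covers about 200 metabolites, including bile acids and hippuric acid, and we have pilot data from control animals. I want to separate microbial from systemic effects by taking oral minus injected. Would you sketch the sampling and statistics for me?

Test whether your injected rats' guts are really spared before subtracting anything. Expect this regimen to lower secondary bile acids and hippuric acid despite renal clearance, so subtraction could cancel much of your microbial signal. The evidence is limited and the route into the gut unconfirmed, so measure fecal vancomycin and community composition in both arms.

1. Add a vehicle group per route, and set group sizes from your pilot variance.
2. Collect samples on days 7, 14 and 28, keeping fasting and clock time constant.
3. Model log10(value / concurrent untreated median) with fixed treatment and day terms and a random animal term. Contrast each arm with its vehicle.
4. Cluster the responsive metabolites' t-values using Ward's method. If the routes look alike and several secondary bile acids stay down, abandon the subtraction and report both contrasts.
5. Check kidney injury markers before calling the hippuric acid decline microbial.

Taurine-conjugated primary bile acids will probably rise clearly only after gavage. They track gut exposure more selectively, but unchanged levels would not validate your injected control.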